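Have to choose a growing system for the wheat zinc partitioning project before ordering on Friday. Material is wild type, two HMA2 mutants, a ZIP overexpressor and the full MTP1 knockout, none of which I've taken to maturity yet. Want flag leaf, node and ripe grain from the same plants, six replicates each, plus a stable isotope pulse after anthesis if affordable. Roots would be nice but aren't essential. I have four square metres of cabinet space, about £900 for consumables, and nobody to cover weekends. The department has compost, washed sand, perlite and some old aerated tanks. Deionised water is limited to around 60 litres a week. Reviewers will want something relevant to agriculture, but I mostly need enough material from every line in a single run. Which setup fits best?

I'd use compost for the main comparison, plus a low-zinc sand and perlite block to get grain from the full MTP1 knockout. Its nodes cannot hold back surplus zinc, so even ordinary compost or loam can sterilise the flowers.

For that block, wash all compost off the roots of eight knockout and eight wild-type sibling seedlings and pot into equal volumes of sand and perlite. Feed Monday, Wednesday and Friday until maturity with a complete solution containing only 0.005 µM ZnSO₄, in deionised water. Half a litre per pot per feed uses 24 litres weekly. Compare grain only within this block. Rescue is uncertain in other cultivars, so check that pollen stains black with iodine.

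For the rest, use 2 litre pots of compost with 25% perlite, on timed tap-water drippers. That covers weekends and is reasonably relevant to agriculture, whereas tanks would stretch your deionised water and risk unattended pump failures. Add a sibling line with one intact allele, or a double knockout, for grain. Keep full knockouts here for leaves and nodes, with some wild types stripped of developing grain, because empty ears alter partitioning.

Eight pots of each of six lines, six for stripping and the low-zinc block will fit. Randomise them on separate saucers, at 20/15 °C with 16 hour days. Feed the compost pots weekly, avoid extra zinc and galvanised fittings, and test the compost and water. Mix in sandy loam if zinc is high. Give the HMA2 mutants a little zinc only if they falter, treating all compost pots alike.

Allow roughly £250 for irrigation and supplies, and get a quote for zinc-67 before Friday. Stem feeding one tagged tiller about ten days after anthesis uses little isotope, though it bypasses root uptake. Check analysis charges too.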